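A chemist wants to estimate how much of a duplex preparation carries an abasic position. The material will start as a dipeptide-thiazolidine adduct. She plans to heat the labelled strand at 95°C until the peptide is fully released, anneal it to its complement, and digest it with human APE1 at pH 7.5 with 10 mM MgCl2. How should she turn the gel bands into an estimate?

Start from what the enzyme meets. The cleaved fraction equals the fraction of strands bearing a site, multiplied by the fraction of those sites that are cut. The gel reports site content only when the second factor is close to one.

For an intact dipeptide-thiazolidine, that factor is near zero in standard buffer, largely because of the high magnesium. Such a substrate needs 0.1 mM MgCl2 and pH 6.8 for even slow incision. Here, though, the peptide comes off before APE1 is added. What remains is an ordinary AP site, which as little as 0.1 nM enzyme cuts within ten minutes in standard buffer. A digest taken to completion therefore brings the second factor to about one.

It follows that the site fraction is P/(P + S), where P and S are the background-corrected product and full-length signals. Heat can itself break AP sites, so a no-enzyme lane will show any strands already broken there, and these count towards P in the digest.

She should keep her standard buffer and report that ratio.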